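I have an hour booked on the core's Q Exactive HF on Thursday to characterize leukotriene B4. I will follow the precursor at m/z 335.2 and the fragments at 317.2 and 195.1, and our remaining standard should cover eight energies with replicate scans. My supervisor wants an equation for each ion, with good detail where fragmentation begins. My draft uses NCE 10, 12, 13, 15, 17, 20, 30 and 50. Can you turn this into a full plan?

Change the energies before Thursday. The HF accepts NCE 10, but mediator breakdown curves frequently stay level until around 18. Your first five settings could collapse into one, leaving four distinct energies for a model that needs at least five.

Start the session with 10, 18 and 20, then pause the infusion and compare relative intensities. This check matters most, because 18 is a guide from one instrument and does not hold for every compound. Should 10 and 18 disagree beyond replicate scatter, put some remaining settings between them. Should all three coincide, step higher to find where change starts. Otherwise, use 22, 24, 27, 32 and 40, which puts your detail just beyond the level stretch.

Afterward, extract the three ions at their exact masses with a 5 ppm tolerance. Normalize each to the summed intensity in the same scan.

Set aside anything below the edge, and model the ions individually as

I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

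In this log-normal curve, E is NCE, s controls height, δ shifts the axis, and μ and σ determine position and width. Constrain σ and E+δ to be positive. Launch bounded Levenberg-Marquardt least squares from a grid of initial guesses, retaining the solution with the smallest Akaike information criterion.

Next, graph the residuals by energy. Densely sampled curves usually miss by less than 0.1 in relative intensity, but with so few points, pay particular attention to systematic misses at either end.

Give your supervisor each equation with its valid range, from the edge to your highest setting. If either fragment exceeds the precursor on the plateau, list that crossover as unresolved. For a later assay using both fragments, multiply their curves and choose the maximum within that range.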